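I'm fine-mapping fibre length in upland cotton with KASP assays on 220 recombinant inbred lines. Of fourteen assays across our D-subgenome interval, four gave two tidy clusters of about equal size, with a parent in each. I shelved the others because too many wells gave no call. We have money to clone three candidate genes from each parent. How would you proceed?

Reopen the shelved plates before cloning anything. Tidy clusters could arise even if one parent lacks the D segment, because an assay may report the A homoeologue as an allele. Arrange all fourteen by position, and ask whether adjacent failures involve one parent and the same half of your lines. Next, amplify both homoeologues with one primer pair and sequence across known A/D differences. A parent showing only A bases has probably lost D, whereas mixed peaks support cloning as planned. This explanation is extrapolated from limited array evidence, so let your traces guide you.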